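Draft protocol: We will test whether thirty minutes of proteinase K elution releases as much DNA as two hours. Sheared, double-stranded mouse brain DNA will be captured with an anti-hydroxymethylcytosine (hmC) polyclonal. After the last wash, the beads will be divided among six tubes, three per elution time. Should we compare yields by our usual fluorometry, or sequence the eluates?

Comments: Variation between pull-downs is the usual worry, but all six tubes come from one.

A single antibody is sampling a target with several forms, and any that it misses will be underrepresented. A polyclonal can bind hmC opposite hmC or methylcytosine yet barely bind it opposite unmodified cytosine, despite passing a methylation-only control. That may well happen here.

To mislead us, though, the selection would have to differ between tubes, or the yield be read as total hmC. The beads are split after binding, and the question concerns only release. Fluorometry answers it without sequencing.

1. Keep the beads suspended while dividing them.
2. Elute for the assigned times and purify identically.
3. Measure by fluorometry, and adopt thirty minutes if the yields match.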